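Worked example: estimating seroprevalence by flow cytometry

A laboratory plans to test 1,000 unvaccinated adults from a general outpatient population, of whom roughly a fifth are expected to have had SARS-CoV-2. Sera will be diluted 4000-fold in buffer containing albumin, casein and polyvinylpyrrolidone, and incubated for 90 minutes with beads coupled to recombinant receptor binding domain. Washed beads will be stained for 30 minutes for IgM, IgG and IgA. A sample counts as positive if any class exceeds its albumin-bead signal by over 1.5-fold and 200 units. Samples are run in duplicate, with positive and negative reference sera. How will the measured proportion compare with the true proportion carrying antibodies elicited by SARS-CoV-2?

About 200 people should carry antibodies elicited by infection, and fluorescent bead assays are sensitive enough to detect most of them at this dilution. Might antibodies from other infections or autoimmunity add many positives among the remaining 800? They would have to bind the receptor binding domain appreciably at 1:4000, survive washing, and clearly exceed their binding to albumin beads. This domain differs greatly from those of common-cold coronaviruses, whose cross-reactivity mainly involves more conserved regions such as S2 and nucleocapsid. Polyreactive antibodies are generally weak, so dilution and blockers suppress them, while the albumin comparison discounts general stickiness.

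An occasional serum may still pass, but even an illustrative false-positive rate of 1% across the three classes would add only eight people, or 0.8 percentage points. A few very weak responses would be missed, pushing the other way. For comparison, the 95% sampling margin is roughly 2.5 points.

The measured proportion should therefore be close to the true one, at about 20%.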